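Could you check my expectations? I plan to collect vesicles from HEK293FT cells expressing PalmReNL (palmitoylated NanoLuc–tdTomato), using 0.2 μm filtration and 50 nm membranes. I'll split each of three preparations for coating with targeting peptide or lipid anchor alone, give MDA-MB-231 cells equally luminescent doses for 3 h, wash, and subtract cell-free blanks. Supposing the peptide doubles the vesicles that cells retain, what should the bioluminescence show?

I'll start with what connects light to vesicle number. With excess substrate, the signal is roughly the number of retained vesicles multiplied by the active reporter in each. Because each preparation is split before coating, both arms begin with the same reporter loading, and equal luminescence should mean approximately equal vesicle doses.

Could the membrane-anchored reporter change vesicle size or marker proteins? It could, and the filtration also selects a particular size range. But both arms inherit the same population. To distort the comparison, the label would have to alter how the peptide works, and I am already supposing that the peptide doubles retention of these vesicles. Any difference matters for extending the result to unlabelled vesicles, without changing the ratio here.

I take the fate of the reporter inside cells more seriously. NanoLuc gives less light in acidic compartments and is eventually degraded, so internalised vesicles can be undercounted. If both arms lose a similar fraction, that cancels. To erase a doubling, the peptide would have to halve the average light per retained vesicle by sending them much more rapidly into late endosomes or lysosomes. Some shift is possible, but after three hours of continuous exposure I expect both arms to contain a mixture of surface-bound, newly internalised and older vesicles, and nothing given points to such different routing. Reading a parallel set after lysis in neutral buffer would show any reversible acid dimming.

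I would therefore expect about twice the blank-subtracted bioluminescence with the targeting peptide as with the anchor alone, comparing within each preparation. The raw ratio will be somewhat smaller if the blanks are appreciable. I would describe this as doubled cell-associated vesicle signal, since it includes both bound and internalised material.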